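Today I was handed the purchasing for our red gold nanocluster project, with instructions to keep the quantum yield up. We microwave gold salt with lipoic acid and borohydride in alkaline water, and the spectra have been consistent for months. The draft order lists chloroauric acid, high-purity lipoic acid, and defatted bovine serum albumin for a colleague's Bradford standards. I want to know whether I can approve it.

I must first check what the clusters actually grow in. When albumin is the template, buying it defatted sacrifices a little fluorescence, because its bound fatty acids help the clusters emit. In that case I would choose a pure grade that keeps them, or add back six palmitic acid molecules per protein. Here, lipoic acid caps the gold, and the albumin goes into a separate protein assay. Its fat content cannot affect our quantum yield. I will approve the order as written and run the synthesis as usual.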